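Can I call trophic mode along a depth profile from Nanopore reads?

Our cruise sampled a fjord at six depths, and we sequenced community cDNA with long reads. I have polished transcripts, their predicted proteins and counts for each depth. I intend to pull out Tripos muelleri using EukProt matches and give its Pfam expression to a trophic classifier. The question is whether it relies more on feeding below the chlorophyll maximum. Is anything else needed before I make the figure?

A species bin contains only transcripts that resemble its reference, however long the reads are. Whatever the reference lacks can appear switched off, so the database itself may produce or hide your depth pattern.

Run a separate assignment against PhyloDB with the same settings. Best hits above 90% identity are a reasonable, though unvalidated, start. Make sure both databases cover your species, adding transcriptomes if necessary. If they rely on the same source transcriptome, agreement tells you little.

At every depth, prepare both profiles using the model's features, zeros for absences and the training scaler. Classify those that pass its completeness rule and draw the two series together, showing failed profiles as missing data. Where calls conflict, leave the result unresolved and compare the transcripts and features each bin recovered.

Next, total transcripts per million by KEGG pathway within each bin. Do photosynthesis and carbon fixation fall relative to digestion, fatty acid degradation and autophagy? Present a predicted transition only if both references and these pathways support it. Phototrophs also run catabolism, so demonstrating feeding takes ingestion measurements.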